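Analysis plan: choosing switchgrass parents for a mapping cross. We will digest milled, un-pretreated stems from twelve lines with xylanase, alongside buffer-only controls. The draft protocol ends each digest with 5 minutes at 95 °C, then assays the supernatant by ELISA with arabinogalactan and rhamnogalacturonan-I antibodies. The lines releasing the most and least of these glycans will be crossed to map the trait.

Parents will be ranked using unheated liquid. The drafted heat stop can remove much of both signals, probably by precipitating protein-linked glycans, so we could end up selecting on what survives heating. Equally heated controls would conceal this.

We will ice digests for 5 minutes, centrifuge at 4,000 × g for 15 minutes at 4 °C, filter cold and freeze at −80 °C. All lines will be assayed at one dilution. Evidence is too limited for a correction factor, so heating will be allowed only where heated and unheated no-enzyme controls agree within replicate variation.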